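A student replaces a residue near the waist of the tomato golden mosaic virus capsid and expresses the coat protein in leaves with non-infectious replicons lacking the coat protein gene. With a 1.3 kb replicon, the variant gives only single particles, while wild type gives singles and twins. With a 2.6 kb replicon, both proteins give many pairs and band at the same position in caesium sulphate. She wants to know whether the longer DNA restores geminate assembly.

**Question 1. Do the pairs and the matching bands demonstrate rescue?**

They do not. A true geminate has 110 subunits in two fused shells, each missing a pentamer at the junction. With full-length DNA, a protein that cannot make this junction can still produce abundant doubles, which are two distinct isometric shells lying together. Shared DNA probably tethers them, although that is an inference. Counting all pairs could thus make a completely defective variant look normal. Matching bands support encapsidation, but density mainly reports the protein-to-DNA ratio and cannot establish fusion. For now, she should write "paired particles".

**Question 2. How should she measure geminate assembly?**

She should compare both proteins in the same expression system at each DNA length, because separately expressed wild type also makes doubles and singles. Handling must be identical, as doubles seem to separate easily. She then sets criteria on wild-type images and scores with the sample names hidden.

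The decisive step is to inspect each junction. A straight dividing line across the full width identifies a geminate (G), while two rounded outlines without it identify a double (D). Singles (I) and ambiguous particles get their own tallies. She reports G/(G + D + I) and G/(G + D).

The scheme is an unvalidated safeguard, so unclear junctions call for two-dimensional class averages compared with a known geminate structure. Three-dimensional confirmation may need cryo-EM, because elongated particles tend to lie flat in stain.

**Question 3. What would each outcome mean?**

True geminates at the control frequency would show that the substitution is tolerated with the longer DNA. Only doubles and singles, beside a control containing geminates, would mean that shells form but the interface fails. With no geminates among n particles, the approximate 95% upper limit is 3/n, or 1% if she scored 300. Her half-length result already points towards a defect, since wild type formed twins there and the variant did not.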